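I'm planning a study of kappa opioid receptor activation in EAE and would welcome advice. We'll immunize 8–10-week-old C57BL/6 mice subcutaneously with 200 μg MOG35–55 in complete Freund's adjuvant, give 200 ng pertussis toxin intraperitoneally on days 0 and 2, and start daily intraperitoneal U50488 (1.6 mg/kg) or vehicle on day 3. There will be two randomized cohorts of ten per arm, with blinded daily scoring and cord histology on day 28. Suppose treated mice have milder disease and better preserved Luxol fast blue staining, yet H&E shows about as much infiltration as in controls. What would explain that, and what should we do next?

More myelin despite similar infiltration suggests that kappa activation protects oligodendrocytes or promotes remyelination. Could U50488 be acting elsewhere? It can block ion channels, but that takes micromolar concentrations, against nanomolar affinity for kappa receptors. Brief daily exposure at 1.6 mg/kg makes that an unlikely explanation.

Next, distinguish repair from preservation, which Luxol fast blue cannot do. Use electron microscopy to look for thinly remyelinated axons, and EdU with CC1 staining to identify new oligodendrocytes. Flow cytometry can compare the infiltrates' composition, and deleting Oprk1 in the oligodendrocyte lineage would test which cells respond. Kappa-mediated myelin protection or repair remains your best working explanation.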